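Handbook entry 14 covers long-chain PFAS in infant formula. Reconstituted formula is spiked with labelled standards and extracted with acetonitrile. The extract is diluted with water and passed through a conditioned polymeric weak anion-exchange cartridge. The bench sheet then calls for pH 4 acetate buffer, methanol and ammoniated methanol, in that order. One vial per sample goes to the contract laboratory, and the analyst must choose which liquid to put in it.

An organic wash can carry off long-chain PFAS when the sorbent is amine-coated magnetite (Fe3O4-PSA), which releases them without base. This procedure uses a weak anion-exchange cartridge, so the normal sequence applies.

1. Rinse with the buffer, which removes salts and keeps the amines charged.
2. Wash with methanol and discard it, because neutral interferences leave while the acids stay bound.
3. Collect the ammoniated methanol, because base neutralises the amines and frees the acids.
4. Submit that eluate in polypropylene without a PTFE liner, to avoid contamination.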